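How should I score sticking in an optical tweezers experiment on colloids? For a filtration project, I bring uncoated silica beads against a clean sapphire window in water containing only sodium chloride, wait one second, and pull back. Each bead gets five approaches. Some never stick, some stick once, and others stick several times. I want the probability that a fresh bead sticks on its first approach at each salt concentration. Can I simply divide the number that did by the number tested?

Yes, that proportion is the quantity you want, and beads that stuck on the first approach and never again belong in it.

A lone event is suspect in a similar-looking experiment, where beads carry a few protein molecules and binding is used to count them. Some protein may be resting on the blocking coat without a covalent link, and the first pull can apparently remove it. People doing that work should test beads prepared without the coupling ligand and accept only repeat binders.

You have bare silica meeting sapphire in salt water. There is no protein or blocking coat to pull away, and adhesion between the surfaces is itself your subject. Insisting on a second event would throw out real sticking and bias your answer downward.

Set a force threshold above the noise, and keep the contact force, waiting time and retraction speed constant. For each salt concentration, calculate p = n/N, where n beads stuck on the first approach out of N tested. Give a binomial confidence interval, such as the Wilson interval, and sample several places on the window.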